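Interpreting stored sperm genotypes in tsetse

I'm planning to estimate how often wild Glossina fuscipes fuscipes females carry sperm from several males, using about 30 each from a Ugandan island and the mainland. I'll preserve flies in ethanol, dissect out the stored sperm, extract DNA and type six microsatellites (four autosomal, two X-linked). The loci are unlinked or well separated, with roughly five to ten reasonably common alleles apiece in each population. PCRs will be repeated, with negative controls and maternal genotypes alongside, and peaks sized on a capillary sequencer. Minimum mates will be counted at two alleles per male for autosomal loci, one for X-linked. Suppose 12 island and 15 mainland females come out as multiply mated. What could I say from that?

Your counts give 40% for the island and 50% for the mainland, so the question is how many females could be misclassified.

Two males might share enough alleles to pass as one. Even with only five equally common alleles, though, two unrelated males show no more than two alleles at an autosomal locus about 23% of the time, and match at an X-linked locus 20% of the time. Across your six loci, that is roughly one pair in ten thousand. Uneven frequencies or some island inbreeding could raise this a hundredfold and still hide less than one female in your sample.

A likelier omission is a male who left too little sperm to give scorable peaks, which makes your figures conservative. False extra mates from maternal DNA or PCR artefacts are well covered by your maternal genotypes and repeats, particularly where several loci support the call.

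You could say that carrying sperm from several males is common in both populations, being detected in 40% of island females (95% interval roughly 23–59%) and 50% of mainland females (roughly 31–69%). These are minimum estimates of remating, but should be close to the frequency of substantial mixed storage. A difference of three females establishes neither a difference between sites nor their equivalence. The result also shows storage only, so you would need offspring genotypes to say whether several males actually father a female's young.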